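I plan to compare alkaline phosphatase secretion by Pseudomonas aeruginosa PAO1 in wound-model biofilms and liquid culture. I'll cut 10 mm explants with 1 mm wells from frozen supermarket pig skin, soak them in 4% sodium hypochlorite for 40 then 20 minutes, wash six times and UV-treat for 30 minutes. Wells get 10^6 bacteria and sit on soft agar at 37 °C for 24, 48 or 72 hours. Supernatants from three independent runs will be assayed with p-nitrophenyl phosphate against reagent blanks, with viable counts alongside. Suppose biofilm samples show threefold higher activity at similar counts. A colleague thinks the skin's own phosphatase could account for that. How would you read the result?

My first question is what the biofilm samples contain that the liquid cultures don't. Skin is the obvious thing, and a reagent blank wouldn't subtract its enzyme. Pig skin does have alkaline phosphatase, mainly around follicles and small vessels. But to explain a threefold difference, it would have to supply two-thirds of the biofilm signal. These small explants spend an hour in 4% hypochlorite, which destroys exposed proteins, including those lining the wells, and are then washed six times. Some enzyme might survive deeper down, but it is largely membrane-anchored, and I doubt enough would escape to double the bacterial contribution.

Next I wonder about colour. Pyoverdine absorbs near 405 nm, as p-nitrophenol does, and its production could differ between conditions, so it wouldn't necessarily cancel. That could matter for a weak endpoint signal from visibly green supernatant, though much less after dilution into a well-developed reaction. Reading the increase in absorbance over time removes it, along with any turbidity from the skin.

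Then I check the denominator. Similar counts only make the comparison fair if activity and cells refer to the same amount of sample. Rinsing a well into a small volume could concentrate the enzyme severalfold, so I would compare total recovered activity per total viable count at matched times. That is a matter of bookkeeping, and I see no sign that it has gone wrong.

I would read the result as most likely a real increase in extracellular bacterial phosphatase in the wound model, and your colleague's explanation as unlikely. An uninoculated explant processed alongside would cheaply confirm that. Because PAO1 induces these enzymes when phosphate is scarce, the increase may well reflect phosphate supply on skin, so I would attribute it to growth in this model without claiming that biofilm formation itself is the cause.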